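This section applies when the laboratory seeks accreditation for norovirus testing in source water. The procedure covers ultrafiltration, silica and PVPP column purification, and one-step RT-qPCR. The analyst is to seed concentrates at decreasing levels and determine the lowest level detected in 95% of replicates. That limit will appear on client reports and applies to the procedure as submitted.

1. Settle the mix before measuring the limit, because changing it means revalidating. Start with T4 gene 32 protein (gp32) at 25 ng/µL. It advances norovirus Ct by several cycles in at least one concentrate purified this way, whereas BSA alone gives about one or less.
2. Verify the benefit here, because findings differ between laboratories. Spike equal RNA into a problem extract and clean water. Run triplicates of the usual mix with and without gp32 on one plate, with unspiked and no-template controls.
3. Retain gp32 only if it restores detection or lowers the extract's Ct beyond replicate scatter. Do not substitute 1 M betaine or GC-RICH solution, which can cost positive reactions.
4. Give standards the same mix, so that any general boost does not inflate sample values.
5. Include an RNA spike for every extract. If it lags water by more than about 2 cycles, try diluting or repurifying and retest, counting any dilution in the limit.
6. Seed real concentrates before extraction, because many still read late even with gp32 and BSA. Submit the limit obtained in those concentrates with the chosen mix.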